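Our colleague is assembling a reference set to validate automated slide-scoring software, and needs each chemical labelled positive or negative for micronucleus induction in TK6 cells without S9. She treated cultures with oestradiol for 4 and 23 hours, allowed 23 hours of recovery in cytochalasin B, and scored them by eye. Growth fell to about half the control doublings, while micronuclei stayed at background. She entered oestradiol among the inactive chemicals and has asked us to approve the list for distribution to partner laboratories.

Hold the oestradiol label until it has been tested with a 48-hour exposure. Her scoring may be entirely correct, but this compound can appear negative after a day, even at cytotoxic concentrations, and induce micronuclei after two. A partner treating for longer could then have a true detection counted as a software error.

Oestradiol delays cells in G1, and they may need more time to reach mitosis in its presence. That explanation is unproven, but recovery in clean medium does not replace the additional exposure. We recommend the following repeat.

1. Seed 100,000 cells/mL the day before treatment. Run exposures of 4, 23 and 48 hours together, each with time-matched controls.
2. Use closely spaced concentrations up to about 75 µM for the two longer exposures, since the second day adds little toxicity with oestradiol.
3. Wash the cells, then add 4.5 µg/mL cytochalasin B for 23 hours. Harvests fall at 27, 46 and 71 hours. Keep densities under one million cells/mL and record every dilution.
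4. Count parallel cultures lacking cytochalasin B. Calculate doublings as log2(final count/initial count), allowing for dilution. Adjust each top concentration until 100 × treated doublings/control doublings is near 50%.
5. Score binucleate cells, ideally in three independent experiments. Assign a positive label for a significant, concentration-related increase beyond historical limits at acceptable toxicity, even if only the 48-hour arm shows it. A negative label requires three valid, negative arms.
6. If the result remains negative, examine p21 or cell cycle distribution at the end of exposure. Strong arrest casts doubt on the timing without proving genotoxicity.

The distributed list should give the exposure time beside every label. It should also explain that 48 hours exceeds the standard 1.5–2 cell cycles and has limited supporting evidence, which her side-by-side repeat will help to check.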